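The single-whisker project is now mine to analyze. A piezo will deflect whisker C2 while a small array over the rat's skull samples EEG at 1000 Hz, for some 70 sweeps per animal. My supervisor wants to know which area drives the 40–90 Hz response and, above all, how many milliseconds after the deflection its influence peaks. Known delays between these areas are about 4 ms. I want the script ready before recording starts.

It's tempting to keep every sample for the sake of timing and fit a General Linear Kalman Filter to the sweeps jointly. Yet 1000 Hz is already in the range where that fit, at ordinary constants, leaves the driver level with the runner-up. Small residuals wouldn't reassure me, as they can accompany poor connectivity estimates.

That leaves two routes. Normally I'd fit sweeps individually and average their connectivity, which finds the driver at the full rate. Those fits adapt more slowly, though, and peak time is our priority.

Would 500 Hz still capture the delays? Samples would be 2 ms apart, making 4 ms two samples, so yes. At that rate, joint fitting recovers the source and its targets with a believable latency.

The script therefore needs an antialiasing filter followed by downsampling by two. Next comes a joint fit of order two, with both constants at 0.03, inside the working range of 0.02–0.05. From squared partial directed coherence at 40–90 Hz, I'll take the largest outflow and its peak time. I'm going with the joint fit at 500 Hz.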